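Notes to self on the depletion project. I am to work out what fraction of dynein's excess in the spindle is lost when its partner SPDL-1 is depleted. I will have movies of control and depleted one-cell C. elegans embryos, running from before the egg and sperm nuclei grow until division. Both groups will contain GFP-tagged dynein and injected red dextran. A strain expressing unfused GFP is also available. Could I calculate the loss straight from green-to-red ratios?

My fraction will only be as good as its denominator. In these embryos, dextran gathers in the spindle region once the nuclear envelopes break down, so dividing by it understates enrichment. Dynein is enriched less than twofold, and a partial loss could look complete.

I need each embryo's early brightness instead. After correcting for background and bleaching, I'll average three circles, 13.6 µm across, before the nuclei grow. Spindle intensity divided by that average gives enrichment, E. Bright spindle poles get masks 4.09 µm across. Using peak values, the fraction lost is (control E − depleted E)/(control E − 1).

I also want to know whether the excess beats a passive protein's. Separately, I'll compare dynein's spindle-to-cytoplasm ratio at peak intensity with unfused GFP's highest ratio 2–3.5 minutes after breakdown.

Any injected reference would first have to match a free fluorescent protein and settle near one. I'd try polyethylene glycol first, without assuming it behaves like a protein. For this job, I'll calculate the loss from early brightness.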